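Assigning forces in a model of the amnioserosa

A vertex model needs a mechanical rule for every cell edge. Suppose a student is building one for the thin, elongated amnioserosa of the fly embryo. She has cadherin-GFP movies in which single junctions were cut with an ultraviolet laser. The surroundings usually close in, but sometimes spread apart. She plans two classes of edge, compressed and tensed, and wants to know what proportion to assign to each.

The second class must first be shown to exist. These cells overlap, so nuclei often lie beneath junctions, and striking one is associated with outward movement that resembles tension. Cadherin cannot reveal such hits, which leaves her outward cases unexplained.

She should repeat the cuts with histone-RFP added, taking stacks before and after firing and choosing sites clear of every nucleus, including those of neighbours. Because the link is only correlational, she should also cut over nuclei deliberately, score hits blind to movement, and compare directions. Tensed edges merit a place in the model only if spreading persists with nuclei spared.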